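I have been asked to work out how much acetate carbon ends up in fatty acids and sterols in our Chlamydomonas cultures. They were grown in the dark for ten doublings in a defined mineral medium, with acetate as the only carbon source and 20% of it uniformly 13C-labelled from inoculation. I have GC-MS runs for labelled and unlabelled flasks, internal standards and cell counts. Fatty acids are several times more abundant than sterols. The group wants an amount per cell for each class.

My first thought is whether the large fatty acid pool could hide its label. That happens when cells take much of their lipid from serum, or retain plenty of old lipid after a short labelling period. A little tracer is then spread through a lot of unlabelled carbon, the excess sinks into the scatter of natural 13C, and a radioactive tracer is needed.

Here acetate is the only carbon source, so there is no lipid to scavenge. Ten doublings leave the inoculum at about a thousandth of the biomass. Both pools must have been built from the labelled feed and should approach its enrichment, whatever their size. The ordinary GC-MS analysis will do the job.

1. I will identify and integrate each fatty acid and sterol, including its full isotopologue cluster, in both sets of flasks.
2. I will calculate each compound's 13C atom fraction, correcting for atoms added during derivatisation and for natural isotopes of other elements.
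3. I will subtract the corresponding unlabelled value to obtain the excess. It should be close to 20 percentage points, far beyond normal control scatter.
4. I will divide that excess by the excess in the acetate feed. This gives the fraction of carbon derived from acetate, which should be near one.
5. I will quantify each compound against its internal standard and multiply its molar amount by its carbon count and its acetate-derived fraction.
6. I will sum the values within each class, divide by cell number, and report the mean and spread across flasks.

Multiplying enrichment by pool size is sound here because the excess will be well resolved. In these cultures the larger pool really does hold more acetate carbon, since the cells had to make all of it. I will describe the result as carbon retained at harvest, which leaves out anything respired or turned over, and go ahead with the existing runs.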